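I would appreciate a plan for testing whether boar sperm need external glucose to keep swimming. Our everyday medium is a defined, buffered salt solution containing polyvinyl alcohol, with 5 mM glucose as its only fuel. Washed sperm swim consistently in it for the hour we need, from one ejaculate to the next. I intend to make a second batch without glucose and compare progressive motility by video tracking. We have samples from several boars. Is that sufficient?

Yes, a straightforward omission suits your system.

Extra care is needed when an assay relies on serum, which supplies both glucose and other helpful components. In Plasmodium falciparum exflagellation, for example, 10% serum hides the glucose requirement, yet removing it makes even glucose-fed cells unreliable. Retaining about 0.1% resolves that conflict.

Your sperm already perform consistently in a defined medium without serum. Leaving out glucose takes away no other support, so you have no reason to add or titrate serum.

1. Make one batch of glucose-free base with the usual polyvinyl alcohol, and divide it. Add 5 mM glucose to one half, then match pH and osmolality between the halves.
2. Record each ejaculate's starting motility and split it between the two media, so that every sample provides its own control.
3. Wash both portions gently in their respective media, using identical spins and timing. Seminal plasma and especially semen extenders contain fuels. Estimate carryover by multiplying the starting concentration by rⁿ, for n washes that each leave a fraction r. Three washes leaving 5% each give an 8,000-fold dilution.
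4. Resuspend at equal cell concentrations and hold at your normal assay temperature. Warm the counting chambers too, since cooling alters swimming.
5. Record at the start and at fixed intervals through the hour, keeping chamber depth and tracking thresholds unchanged.
6. If the deprived sperm slow down, return glucose to an aliquot. Recovery would support fuel shortage over irreversible damage.
7. Analyse the paired differences with the boar as the independent unit, since tracks from one sample are not biological replicates.

A decline confined to the glucose-free arm can be read as dependence on external glucose in this medium. If swimming persists, limit your conclusion to that hour, because internal reserves may sustain it for a while.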